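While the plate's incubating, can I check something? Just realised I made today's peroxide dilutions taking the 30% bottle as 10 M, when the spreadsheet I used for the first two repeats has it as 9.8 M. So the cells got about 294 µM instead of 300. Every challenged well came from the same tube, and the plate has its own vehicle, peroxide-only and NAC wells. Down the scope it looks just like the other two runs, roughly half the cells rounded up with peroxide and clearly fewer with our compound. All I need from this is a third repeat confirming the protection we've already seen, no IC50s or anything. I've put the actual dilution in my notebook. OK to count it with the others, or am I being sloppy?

Yes, count it. You're not being sloppy: 294 versus 300 µM is a 2% difference, comparable to ordinary pipetting error and within the uncertainty of a bottle labelled 30%. Every challenged well got the same dilution and the plate has its own controls, so your test of protection is just as valid as in the first two runs.

Finish the assay as planned, normalise to this plate's vehicle wells, and analyse it as the third independent repeat, whichever way the numbers come out. There's no need to top up the peroxide or adjust the results. Describing the challenge as nominally 300 µM is fine, and your notebook entry covers the exact figure. Just use the spreadsheet's 9.8 M next time so the calculations match.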